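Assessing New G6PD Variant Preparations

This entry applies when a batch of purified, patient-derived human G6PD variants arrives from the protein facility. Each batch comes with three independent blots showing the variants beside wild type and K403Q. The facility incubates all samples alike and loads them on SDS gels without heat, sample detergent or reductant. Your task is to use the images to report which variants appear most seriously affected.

1. Measure the uppermost dimer band on its own, and treat an excess as a fault. Impaired structural NADP+ binding can leave a slow, dysfunctional dimer that withstands the run, while sound enzyme becomes about 70% monomer. Crediting total dimer would flatter the worst variants.
2. Outline the middle and lowest bands near 116 kDa and the monomer too. Remove background and divide each of the four signals by their combined value, which corrects for loading.
3. Test every fraction against wild type by one-way ANOVA with Dunnett's test, because all variants share one control.
4. Report variants with more uppermost dimer and less monomer as suspect. Rank larger excesses as worse only tentatively, because support for fine ordering is slight.
5. Give normal-looking variants equal standing pending specific activity and thermostability, since milder defects often escape this gel.
6. Rerun suspects fully denatured, because a shift caused by conformation should disappear.
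7. Check your calls by enzyme assay and gel filtration. Other groups have had mixed outcomes, and the pattern may not hold for our preparations.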